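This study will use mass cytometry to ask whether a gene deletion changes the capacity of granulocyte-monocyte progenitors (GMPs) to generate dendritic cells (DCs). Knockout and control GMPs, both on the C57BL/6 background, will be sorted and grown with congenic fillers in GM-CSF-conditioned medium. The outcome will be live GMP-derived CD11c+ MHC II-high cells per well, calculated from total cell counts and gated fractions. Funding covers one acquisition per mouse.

The primary comparison will use day 21 cultures for both genotypes. Normal GMPs in this system reach peak DC output after two weeks have passed, so the customary one-week endpoint, which suits monocyte-dendritic cell progenitors, would find even productive controls nearly empty of DCs. Day 21 is a practical endpoint and will not be described as the exact maximum. Wells will receive a half change of GM-CSF medium every three to four days, and sparse early output will not be grounds for exclusion. Each mouse's single acquisition will be spent on its three-week sample.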